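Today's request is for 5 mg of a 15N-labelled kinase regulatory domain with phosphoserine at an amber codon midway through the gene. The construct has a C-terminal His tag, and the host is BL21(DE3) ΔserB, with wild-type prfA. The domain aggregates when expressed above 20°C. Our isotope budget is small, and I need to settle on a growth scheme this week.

Most people would build up biomass in rich medium, move it into labelled minimal medium and induce in the cold. Is there any reason for me not to?

That scheme goes wrong in strains lacking release factor 1, where near-cognate tRNAs turn missed incorporations into full-length protein without phosphate. Those strains call for low-density growth in complete labelled medium and warm expression. Mine has intact prfA, so it makes RF1. Failures will mostly terminate at the amber codon, and those fragments will have no His tag and should wash through the nickel column.

I will go ahead with the usual high-density transfer and express at 18°C, which suits both the domain and the budget. Since ΔserB cells need serine, I will make sure the medium provides it, remembering that unlabelled serine dilutes the label.

A small batch will give me the yield for scaling to 5 mg. As with any phosphoprotein, I will finish with a Phos-tag gel against an unphosphorylated control and an intact mass.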